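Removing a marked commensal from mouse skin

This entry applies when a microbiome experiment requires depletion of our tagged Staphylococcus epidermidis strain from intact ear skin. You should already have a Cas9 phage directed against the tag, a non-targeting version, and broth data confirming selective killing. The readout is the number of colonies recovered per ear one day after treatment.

1. Mix 10 µL of phage into about 40 µL of sterile, antimicrobial-free hydrogel. Buffer dries within roughly 15 minutes, which can leave even heavy doses ineffective.
2. Coat the site and keep it moist throughout your broth killing time. Adsorption may not suffice, because cells probably need water to express Cas9.
3. Compare against non-targeting phage in identical gel, since moisture affects growth.
4. Include both phages in buffer initially, because the benefit is untested in this species.
5. If depletion fails, check moisture first, as extra phage may not compensate.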